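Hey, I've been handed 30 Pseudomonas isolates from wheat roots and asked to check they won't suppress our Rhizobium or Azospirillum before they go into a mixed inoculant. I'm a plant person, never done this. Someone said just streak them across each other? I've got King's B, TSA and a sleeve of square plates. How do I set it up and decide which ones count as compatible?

Cross-streaking works, but give the Pseudomonas a head start and keep the streaks from touching, so overgrowth doesn't look like inhibition.

1. Check that both partners grow on your media. Many rhizobia struggle on TSA, so you may need tryptone yeast (TY) agar with calcium. King's B encourages iron competition, making it a harsher second test.
2. Streak one Pseudomonas down the middle of each plate and incubate for 48 hours at 28 °C.
3. Suspend fresh Rhizobium and Azospirillum separately in sterile saline until faintly cloudy. Swab each inwards at right angles, stopping 1 mm short of the line.
4. Run duplicates, plus controls without Pseudomonas, about 65 plates per medium. Dry the agar surfaces first, as Pseudomonas spreads on wet plates.
5. Incubate for two to five days, until the controls have grown well, then measure the gaps.

As a working rule, call an isolate compatible if both partners grow normally to within 2 mm on both plates. Retest gaps of 2 to 5 mm or thin growth, and set aside isolates that repeatedly give more. Inhibition only on King's B needn't disqualify one, especially if adding 100 µM ferric chloride removes it.

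Plates only give you a shortlist, so check that both partners survive storage in the actual mixture and that the Rhizobium still nodulates its host.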